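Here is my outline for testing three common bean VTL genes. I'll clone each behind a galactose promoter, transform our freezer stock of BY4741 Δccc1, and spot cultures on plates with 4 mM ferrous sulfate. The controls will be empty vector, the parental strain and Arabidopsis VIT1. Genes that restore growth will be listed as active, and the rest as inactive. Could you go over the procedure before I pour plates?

The knockout already in the freezer is most people's first choice, but it is the main thing I would change. Medicago VTL4 and VTL8 give no rescue in BY4741 Δccc1, whereas they partially rescue the mutant in DY150, a W303 derivative. Your outline would list both as inactive, and it could misclassify the bean genes too. I suggest these steps.

1. Obtain DY150 Δccc1 and its parent. If you can't, the first thing to try is deleting CCC1 in another W303 strain, confirming that VTL4 or VTL8 rescues it before you trust a negative.

2. Clone the bean genes into pYES2. Keep your controls, giving the parent empty vector so that it grows without uracil. Add VTL4 or VTL8 if possible, because a plate that detects VIT1 may still miss a VTL.

3. Match the culture densities and spot fivefold dilutions on synthetic galactose medium lacking uracil, both with 5 mM FeSO4 and with no added iron.

4. Read the unsupplemented plate first. If transformants fail there, sort out the medium, transformation or construct before going further.

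5. On iron, score each gene against the empty-vector mutant. Reproducibly better growth is rescue, even if it falls well short of the parent.

6. If the known VTL rescues and a bean gene does not in the same strain, check that bean protein's expression and localisation.

7. If you go ahead with BY4741 in the meantime, keep any properly controlled rescue, which needs no retest. For a negative, run the candidate and controls in both backgrounds together, on FeSO4 from zero to above 5 mM. Rescue only in DY150 points to the background. BY4741 is usable if the candidate reproducibly rescues it at a dose that inhibits the empty-vector mutant more than wild type.

Request the DY150 strains today and do the cloning while they are in the post.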